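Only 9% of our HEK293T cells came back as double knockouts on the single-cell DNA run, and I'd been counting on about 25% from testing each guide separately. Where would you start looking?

I'd start with the editing rate at each locus within the single-cell data. My best bet is that both guides worked less well when delivered together: two at 50% give 25% doubles, but two at 30% give 9%.

First, though, check what went into the 25%. If you multiplied bulk indel rates, you overestimated, because a knockout needs every copy disrupted and HEK293T often carries three or more. With 80% editing and two thirds of indels causing frameshifts, only about 15% of cells would lose all three copies if alleles behaved independently.

If the estimate came from true per-cell knockout rates, classify cells as wild type, partial or complete knockout at each locus and look for these patterns:

1. One or both loci are less edited than in the single tests. Splitting the dose or competition for Cas9 is likely. Restore each guide's original dose if the cells tolerate it, and for RNPs, assemble them separately and try 2:1 in favor of the weaker guide.

2. Cells are mostly edited at both loci or neither. That points to delivery, so optimize transfection or sort on a co-delivered fluorescent marker.

3. Each knockout rate is as expected, but doubles fall well below their product. The combination may impair growth. Compare day 3 with day 10, and use cells early or make one knockout inducible if doubles decline.

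4. Many cells have missing or low-depth calls. Check how these enter the denominator, and whether the caller assumes diploidy. Doublets can also make knockouts look partial by adding wild-type reads.

Bulk amplicon sequencing of leftover cells from the same harvest is a quick cross-check, since matching allele frequencies argue against a major assay problem. Compare indel lengths too. Short single-cell amplicons can undercount deletions over roughly 40 bp even with both primer sites intact, possibly because the shortened products are recovered poorly. If only those alleles are depleted, you probably have more knockouts than reported, so test a longer amplicon before changing doses, though that isn't a sure fix.

Next time, run both single guides alongside the pair. If the yield stays low, edit sequentially. If you only need a line, 9% is workable: screening 60 clones should give about five, provided they grow normally.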